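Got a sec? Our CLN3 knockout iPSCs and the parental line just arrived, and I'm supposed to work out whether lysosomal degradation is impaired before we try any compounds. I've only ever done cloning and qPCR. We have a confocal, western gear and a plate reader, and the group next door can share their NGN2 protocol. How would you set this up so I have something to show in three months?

I'd start in the iPSCs and make NGN2 neurons the second step, since learning stem cell culture will take several weeks.

- In month one, get hands-on training next door, bank both lines, and confirm the edit, karyotype and mycoplasma status.
- In month two, measure degradation with DQ-BSA, which fluoresces when digested. Start with 10 µg/mL for four to six hours and quantify signal per cell by confocal. Run fluorescent dextran alongside, because reduced uptake also lowers the signal. Blot for LC3-II, p62 and cathepsin D maturation. For both assays, include 100 nM bafilomycin A1 for four to six hours to show what blocked degradation looks like.
- In month three, repeat both assays in day 14 to 21 neurons from three staggered differentiations, always running both genotypes together.

Ask your neighbours now how they deliver NGN2, because making stable lines can take a month. Also order an antibody against ATP synthase subunit c, the characteristic storage material in CLN3 disease, to co-stain with LAMP1.

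Dividing cells dilute stored material, so normal iPSC results wouldn't exclude a neuronal defect. Defects may also affect only some cargoes, so if the neurons look normal too, follow up with two surface receptors that enter by different routes before calling degradation intact. A validated assay and a first neuronal comparison would be a good three-month result. Before testing compounds, confirm any difference with a second clone or CLN3 rescue, where your cloning will come in useful.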